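A hurried reader would blame one blocked delivery route when immune cells depleted of the trafficking protein Sec22b present antigens badly. But the depletion can also eliminate vesicles containing a peptide-trimming enzyme, which may account for some of the failure.

Similarly, deleting yeast FLO11 smooths colonies and shifts many genes, possibly through feedback, whereas an equally smooth CIS3 mutant shifts few. Each tool has wider effects than advertised, which inflates the apparent role of its target.

**Worked case**

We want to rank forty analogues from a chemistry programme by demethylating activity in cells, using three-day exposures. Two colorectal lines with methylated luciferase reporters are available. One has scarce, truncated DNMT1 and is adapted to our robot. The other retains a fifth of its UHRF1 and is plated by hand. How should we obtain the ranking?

Either line uses a depleted protein to represent one weakened process, although other processes may depend on that protein. DNMT1 resembles Sec22b and FLO11, since its truncation probably also removes scaffolding for histone repressors. Analogues with stray activity against those repressors would rank too high. The UHRF1 line offers something like the quieter yeast mutant.

Despite retained methylation, the DNMT1 hypomorph is incompletely locked down: EZH2, EED or class I HDAC inhibitors alone can induce tenfold or more without demethylation. UHRF1-hypomorphic and parental cells are much less responsive. Run dose series on the robot, counterscreen active analogues in the UHRF1 line, and base the final order on promoter bisulfite sequencing at matched doses.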